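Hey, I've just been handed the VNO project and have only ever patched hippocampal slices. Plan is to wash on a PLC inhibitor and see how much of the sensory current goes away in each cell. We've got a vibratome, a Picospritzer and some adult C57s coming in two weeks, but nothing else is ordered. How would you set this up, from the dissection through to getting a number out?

I'd use whole-cell in acute slices, stimulating with 10 nM estradiol 3,17-disulfate (E1050). It can evoke around 500 pA, whereas dilute urine gives a few picoamps, too little to measure partial block. That size isn't well established, so pilot it in your mice.

Order E1050, U73122, its inactive analogue U73343, low-melt agarose and fine forceps.

- Remove the lower jaw and palate, lift out the VNO and peel off its bony capsule in cold, carbogenated ACSF. Practise first, since leftover bone wrecks slices.
- Embed in 3 to 4% agarose, cut coronally at 200 µm and record at room temperature from apical cells with intact dendrites.
- Hold at −70 mV with a KCl or CsCl internal, which enhances the chloride component.
- Dilute E1050 from DMSO stock daily and puff at the knobs for 5 seconds at a few psi, a minute or two apart. Include vehicle puffs, and confirm delivery with 50 mM potassium. Expect one cell in ten at best to respond.
- Record five baseline trials, apply 5 to 10 µM U73122 for 5 to 10 minutes, then repeat. It washes out poorly, so use one slice per application.

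Calculate inhibition as 1 minus the after/before ratio of baseline-subtracted peak current or charge. Compare with time-matched DMSO and U73343 controls, summarising by mouse. If responders are too scarce, screen with calcium imaging.

As a fallback, or for basal V2R cells, freeze aliquots of pooled female urine and measure loose-patch firing at 1:100. Up to about a third of cells respond, but you'll be measuring inhibition of firing rather than current.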